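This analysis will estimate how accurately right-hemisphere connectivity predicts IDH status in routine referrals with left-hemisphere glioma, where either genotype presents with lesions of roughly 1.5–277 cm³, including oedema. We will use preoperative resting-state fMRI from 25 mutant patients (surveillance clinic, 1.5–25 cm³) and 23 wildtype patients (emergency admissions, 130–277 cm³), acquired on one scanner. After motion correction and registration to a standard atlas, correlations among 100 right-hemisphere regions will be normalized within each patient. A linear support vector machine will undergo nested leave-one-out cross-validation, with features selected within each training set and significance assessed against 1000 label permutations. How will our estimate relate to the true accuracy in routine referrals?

I picture what the right hemisphere experiences during the scan. Opposite a lesion of 1.5–25 cm³, it is largely undisturbed, in an alert outpatient. Opposite 130–277 cm³, it is probably compressed, displaced and deprived of normal callosal input, in someone who may be drowsy or on steroids. Its correlations will change whatever the IDH status, and atlas registration will fit less well.

Could that be too small to matter? I doubt it, because every wildtype lesion is at least five times larger than every mutant one. Normalizing within patients removes overall shifts but preserves altered patterns. Nested validation cannot help, since each held-out patient shares the confound, and permutations break the links to size and genotype together. Nor can I adjust for volume when the groups never overlap.

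I therefore expect the estimate to overstate accuracy in routine referrals, probably substantially, even with a convincing permutation result. Large mutant tumours will tend to be called wildtype and small wildtype tumours mutant, so real performance could approach chance. I would recruit consecutive referrals with both genotypes across the size range and test whether connectivity improves on a model using volume and age alone.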